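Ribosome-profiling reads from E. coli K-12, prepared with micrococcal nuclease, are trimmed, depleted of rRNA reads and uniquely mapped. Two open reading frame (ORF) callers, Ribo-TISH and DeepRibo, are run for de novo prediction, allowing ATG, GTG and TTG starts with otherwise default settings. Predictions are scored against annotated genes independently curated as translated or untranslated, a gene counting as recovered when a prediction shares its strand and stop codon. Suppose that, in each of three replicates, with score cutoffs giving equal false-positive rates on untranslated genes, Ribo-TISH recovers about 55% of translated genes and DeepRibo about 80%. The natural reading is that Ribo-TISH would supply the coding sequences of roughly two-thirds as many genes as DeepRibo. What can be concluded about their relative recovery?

The score registers a hit whenever a prediction has the right strand and stop codon, so the first issue is whether hits are counted fairly. Both callers receive the same reads, and equal false-positive rates guard against one simply being more permissive. Three concordant replicates make sampling noise an unlikely explanation for a 25-point gap. Micrococcal nuclease blurs the triplet periodicity on which Ribo-TISH relies, which may explain its deficit, but that would be a real limitation on these libraries. Any overlap between DeepRibo's training genes and this benchmark would limit extrapolation to new genes, without altering the count here.

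The arithmetic also holds, since 55 divided by 80 is about 0.69. The difficulty comes in moving from genes recovered to coding sequences supplied. A stop codon and strand fix the reading frame and one end, whereas a coding sequence also needs its start. With ATG, GTG and TTG allowed, a typical gene offers many in-frame starts, and a truncated or extended prediction earns exactly the same credit as the correct one. Matching false-positive rates on untranslated genes does not control this, because the error occurs within translated genes.

The ratio would survive if both callers chose the right start equally often, but there is no basis for assuming so. No initiation-enriched library is described, and blurred elongation footprints locate starts poorly. DeepRibo also uses the sequence around the ribosome-binding site, which Ribo-TISH's frame test does not. I would therefore expect the gap in exact sequences to be wider, although neither its size nor its direction has been measured.

The supported conclusion is that Ribo-TISH detects about two-thirds as many translated genes as DeepRibo at the level of stop codons in these data. Their relative recovery of complete coding sequences remains unknown. Before making that claim, the authors should rescore the existing predictions, requiring each caller's top-ranked ORF per gene to match both the annotated start and stop.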